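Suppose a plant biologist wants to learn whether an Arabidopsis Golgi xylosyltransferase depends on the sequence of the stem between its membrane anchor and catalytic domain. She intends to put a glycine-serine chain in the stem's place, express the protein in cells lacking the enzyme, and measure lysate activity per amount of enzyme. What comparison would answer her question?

Any replacement both removes a sequence and installs a chain, so measured activity reflects both changes. In overexpressed human FUT8, the chain matters: matching the native residue count roughly halves activity, half that length preserves it, and a minimal linker nearly eliminates it. It follows that one failure cannot establish a sequence requirement, whereas one full rescue excludes it.

Whether the plant enzyme behaves similarly is unknown. She should therefore compare several lengths with wild type, starting with full and half count, and call the sequence dispensable for activity here if the best reproducibly matches wild type.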